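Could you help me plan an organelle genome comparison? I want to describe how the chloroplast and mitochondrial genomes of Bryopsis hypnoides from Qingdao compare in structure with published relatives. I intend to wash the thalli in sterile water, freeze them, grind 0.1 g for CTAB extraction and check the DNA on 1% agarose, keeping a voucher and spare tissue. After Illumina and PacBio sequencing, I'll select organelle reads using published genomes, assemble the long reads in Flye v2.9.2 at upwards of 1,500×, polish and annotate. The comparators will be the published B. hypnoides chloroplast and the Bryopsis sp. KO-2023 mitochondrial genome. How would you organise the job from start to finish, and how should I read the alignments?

Flye builds genomes from overlapping long reads, and misjoins arise mainly at repeats those reads cannot span. PacBio reads of roughly 10 kb or more exceed most repeats expected here, and at 1,500× many will cross each junction, so assembly error is unlikely to create false structural differences.

Follow your planned order, extracting gently to keep the DNA long. Retain whole reads that match the references, and assemble each organelle separately, setting Flye's genome size and using --asm-coverage of about 50 for the initial stage. Confirm circularity, polish with Illumina reads, and map the long reads back to confirm continuous coverage. Annotate genes, introns and repeats by the same criteria in all genomes, then set a common start and strand and align with Mauve or MUMmer.

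In dot plots, continuous diagonals mean conserved order, reversed segments mean inversions, and relocated blocks mean rearrangements. Gaps indicate insertions, deletions or divergent sequence, often in introns and spacers. Report these as structural differences between your Qingdao specimen and the published genomes.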